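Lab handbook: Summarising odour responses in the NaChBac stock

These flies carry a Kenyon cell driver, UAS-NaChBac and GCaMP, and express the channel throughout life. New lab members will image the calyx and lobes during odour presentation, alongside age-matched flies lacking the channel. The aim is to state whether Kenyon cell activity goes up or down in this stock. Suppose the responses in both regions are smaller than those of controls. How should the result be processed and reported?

1. Take the smaller responses at face value, as reduced activity. With lifelong NaChBac expression, Kenyon cell spiking is suppressed and overall axonal and dendritic calcium falls with it, so imaging gives the right direction. The misleading case is four days of adult-only expression, when calcium in those regions looks normal despite severe spike loss and spikes must be counted against injected current. This stock expresses throughout life, so the ordinary analysis applies.

2. Outline the calyx and lobes consistently in both groups, so that you compare equivalent regions.

3. Calculate ΔF/F as (F − F₀)/F₀, where F₀ is the pre-odour fluorescence. This accounts for differences in baseline brightness.

4. Average across odours within each fly and compare the groups, since the question concerns the overall response.

5. State the expression schedule in the figure legend, because the agreement between calcium and spiking depends on it.

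6. Report reduced odour-evoked calcium, consistent with the suppression of spiking that lifelong NaChBac causes in these cells, and proceed with the planned experiments.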